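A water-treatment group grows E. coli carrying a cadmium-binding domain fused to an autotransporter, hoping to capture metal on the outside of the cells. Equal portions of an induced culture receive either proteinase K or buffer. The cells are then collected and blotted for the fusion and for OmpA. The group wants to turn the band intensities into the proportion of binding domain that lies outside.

Begin with where the molecules are. Let a fraction x of the cargo be outside, leaving 1 − x inside. Suppose digestion removes all external cargo, while internal cargo survives with probability q. The treated band divided by the mock band is then

F = (1 − x)q.

Reading the loss, 1 − F, as exposure silently sets q to 1. Yet a hard-to-export fusion can destabilize the envelope and admit protease. With x = 0 and q near one half, half the band vanishes although nothing is displayed.

Everything therefore depends on estimating q. OmpA serves poorly, perhaps because anchoring shelters it: about nine tenths can persist when little more than half of a soluble periplasmic protein does. A soluble, protease-sensitive marker such as SurA is a better proxy. Calling its surviving fraction S and substituting it for q gives

x ≈ 1 − F/S.

The procedure follows from this.

1. Split each induced culture, because q belongs to the cells making that particular fusion. Mock-treat one portion, digest the other with 100 µg/ml proteinase K for 30 minutes at 37 °C, and stop with PMSF.
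2. Quantify fusion, OmpA and SurA in those samples, and calculate F and S across replicates.
3. If F matches S within variation, exposure is not demonstrated. Only F clearly below S supports it. Without S, partial loss leaves x undetermined.
4. If S is low, conclude qualitatively and try weaker induction or 60 minutes of digestion on ice.
5. Confirm by immunofluorescence on unpermeabilized cells with displayed and periplasmic controls, remembering that a hidden epitope can prevent staining.
6. Look for elongation by phase contrast, since growth curves can miss stress.

Setting q equal to S is an unvalidated assumption, so x is approximate. Protease-resistant cargo makes it too low, and released cargo must be sought in the medium.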